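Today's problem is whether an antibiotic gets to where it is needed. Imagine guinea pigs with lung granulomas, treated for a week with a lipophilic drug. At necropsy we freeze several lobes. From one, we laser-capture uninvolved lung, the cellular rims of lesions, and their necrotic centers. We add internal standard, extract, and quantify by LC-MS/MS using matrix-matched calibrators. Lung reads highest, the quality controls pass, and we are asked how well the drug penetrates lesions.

You will be tempted to divide rim by lung. But microdissection can miss most of a drug, and the fraction recovered can differ severalfold between tissues. A drug that accumulates in lesions can then appear excluded. Our controls joined at extraction, so they say nothing about earlier losses or drug left bound.

Go back to the same animals' other lobes. Homogenize uninvolved lung and, separately, cellular lesions trimmed clean of lung. Within each tissue, take the geometric mean of each animal's microdissected-to-homogenate ratio, and call it f. Then the penetration ratio we want is the raw ratio × f(lung) / f(lesion), with an interval reflecting both factors.

What about the necrotic centers, which have no homogenate? Use the lesion factor, label it an assumption, and vary it to see whether your conclusion holds. Remember also that a whole lesion is not quite a rim.

The evidence on the size of this effect is narrow, and its cause is unsettled. You therefore measure f afresh for your own drug.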